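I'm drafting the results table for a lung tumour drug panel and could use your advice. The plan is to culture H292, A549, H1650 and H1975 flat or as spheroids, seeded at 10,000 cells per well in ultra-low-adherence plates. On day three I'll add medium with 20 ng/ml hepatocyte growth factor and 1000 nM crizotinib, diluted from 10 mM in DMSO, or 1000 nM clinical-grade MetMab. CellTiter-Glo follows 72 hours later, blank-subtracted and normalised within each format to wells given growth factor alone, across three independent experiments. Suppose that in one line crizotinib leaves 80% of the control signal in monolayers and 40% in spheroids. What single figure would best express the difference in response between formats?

Your cells spend three days attaching or aggregating, then meet growth factor and drug together. With crizotinib they also meet DMSO, but a 10,000-fold dilution leaves only 0.01%, far too little to plausibly open a gap between 80% and 40%. MetMab adds roughly 0.1 mg/ml protein, which is small beside ordinary serum supplementation, and it is absent from the crizotinib wells anyway.

Over the next 72 hours, flat cells may reach confluence, while cells deep in a spheroid may become quiescent. If the flat controls plateau early, they will understate growth inhibition, so choose a density that leaves them room to grow. Otherwise, differing growth states are part of the format effect you are measuring.

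At the reading, spheroid cells are harder to lyse. Normalising within each format cancels a constant extraction loss, and poorer extraction from the larger control spheroids would make the drug look weaker, so it would not explain your result. Thorough shaking and a reagent suited to spheroids should suffice.

I would report the ratio of the remaining signals, spheroid to monolayer, which is 0.40/0.80 = 0.5. In words, crizotinib leaves half as much relative ATP signal in spheroids. Calculate it within each experiment and give the geometric mean with its confidence interval, beside the 80% and 40%. Label it as the relative viability ratio at 1000 nM, since a single concentration does not give a fold change in potency.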